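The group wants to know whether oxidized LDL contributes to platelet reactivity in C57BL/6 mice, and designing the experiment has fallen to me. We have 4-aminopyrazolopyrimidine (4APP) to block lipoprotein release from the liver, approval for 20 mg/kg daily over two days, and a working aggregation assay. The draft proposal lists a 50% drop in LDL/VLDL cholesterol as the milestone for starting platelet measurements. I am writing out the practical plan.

That milestone could be met without removing any oxidized LDL (oxLDL), because the mice go on oxidizing whatever LDL is left. With everything relative to vehicle:

Total oxLDL ≈ LDL concentration × oxidation per unit of LDL.

On this regimen I should be prepared for half the LDL and nearly twice the oxidation, leaving oxLDL near 100%. Normal aggregation could then persuade us to discard a hypothesis we never tested. I will change the milestone to a fall in oxLDL per mL and run a pilot.

1. I will protect the analytical samples immediately with EDTA and antioxidants, keeping separate blood for platelets. Cholesterol will show only that the drug acted.
2. I will dot equal plasma volumes and probe with E06, an antibody to oxidized phospholipids, and with antibody to apolipoprotein B (apoB). Native and oxidized LDL will serve as standards.
3. I will set the required decrease per mL from assay precision and the spread among vehicle mice. This decides whether we proceed. I will report E06/apoB separately, since it can climb while the total stays flat.
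4. I will isolate LDL by gel filtration, pooling if needed, measure 8-isoprostane at matched protein concentrations, and see whether the formula agrees with the blot.
5. If oxLDL has not dropped, I will tackle oxidation using mice lacking the oxidase Nox2, which have less oxLDL but still some. Each genotype needs its own drug and vehicle groups, because losing Nox2 has independent effects.
6. If aggregation changes, I will add back oxidized or native LDL at equal apoB. Only the oxidized preparation should restore it. Every native batch needs checking for background oxidation.

Support for the offset is limited to brief dosing in this strain, and its cause is unknown. I will repeat these measurements if we dose longer, use hyperlipidemic mice, or switch to a drug that speeds LDL clearance.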